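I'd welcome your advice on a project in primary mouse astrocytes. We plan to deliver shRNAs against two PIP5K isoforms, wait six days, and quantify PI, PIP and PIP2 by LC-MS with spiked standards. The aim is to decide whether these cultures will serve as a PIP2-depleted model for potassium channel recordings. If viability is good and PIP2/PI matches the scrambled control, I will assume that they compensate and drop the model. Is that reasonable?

You could end up discarding cultures that really are depleted. If PI and PIP2 per cell both dropped by a quarter, their ratio would stay put, while unchanged PIP would appear a third higher. Silencing PIP5Kα and PIP5Kγ together lowers measured PI in MCF10A samples without significantly harming viability, which is reason enough to find out whether astrocytes follow suit.

Prepare at least three independent cultures with matched control and knockdown wells. Compare PI after correcting only for its spiked standard, and require a confidence interval that excludes any shift capable of reversing your decision. Whether a lower value turned out to reflect fewer astrocytes or less PI in each, your next step would be the same, which is to try an independent measure of input and test its precision. Protein assays may scatter too widely to reveal modest depletion.

If PI passes, judge the model by the ratio. If it fails and no substitute is precise enough, list depletion as undetermined and try a 30-minute PIP5K inhibitor titration against vehicle. Confirm with a second compound, and take forward a dose that lowers PIP2 while PI stays level.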